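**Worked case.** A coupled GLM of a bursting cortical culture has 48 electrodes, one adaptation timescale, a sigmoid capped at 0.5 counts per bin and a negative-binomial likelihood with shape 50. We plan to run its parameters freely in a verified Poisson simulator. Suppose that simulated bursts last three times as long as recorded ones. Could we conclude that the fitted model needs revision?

Replacing the random component of a saturating feedback model can change how long it stays active, since chance gaps may be what switch it off. In strongly overdispersed bursting GLMs, surplus zeros seem to do this. Poisson sampling then yields frequent, extended bursts, although refitting under Poisson yields sparse ones.

That explanation requires a surplus of zeros to lose, which arises when the mean λ approaches or exceeds the shape r. Here λ cannot pass 0.5 and r is 50. The variance ratio, 1 + λ/r, is at most 1.01, and either distribution leaves about 61% of bins empty at the cap.

The samplers are practically interchangeable, so a threefold mismatch would indeed count against the fitted model. Use the Poisson simulator, and if the mismatch appears, revisit the couplings and adaptation in the ordinary way.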